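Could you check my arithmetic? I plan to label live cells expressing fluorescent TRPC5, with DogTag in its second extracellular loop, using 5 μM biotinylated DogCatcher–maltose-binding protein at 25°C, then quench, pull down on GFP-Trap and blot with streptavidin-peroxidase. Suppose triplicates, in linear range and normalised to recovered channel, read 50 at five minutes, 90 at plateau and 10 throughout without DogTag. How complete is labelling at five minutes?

The signal starts with DogCatcher reacting with tags it can reach on intact cells. The reagent does not cross the membrane, so channels that stay in the endoplasmic reticulum or other internal compartments remain unlabelled, although GFP-Trap recovers them. That pool could be large, but it dilutes the early and plateau readings equally provided its share stays steady. Delivery of fresh channels could raise a very late plateau, though trafficking is slowed at 25°C and a flat plateau argues against much contribution. Labelled channels that are internalised still count after lysis.

The next opportunity for error is lysis, when leftover DogCatcher could reach those internal tags and inflate the signal. Your quench addresses this, and washing before lysis removes most of the reagent anyway. The isopeptide bond then survives pull-down and SDS, so the label stays with its subunit, while losses of whole channel are covered by your normalisation. The constant 10 without DogTag is the appropriate background to subtract from both readings.

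A bulky adduct on each subunit might also alter gating or obstruct ion flow. However, your blot measures attached biotin whether or not the channel conducts. Altered function would have to cause substantial selective loss of labelled protein within this short experiment to shift the ratio, which is unlikely. It would matter if you later used these cells for recordings.

Labelling at five minutes is therefore (50 − 10)/(90 − 10) = 40/80, or 50% of the plateau. With DogCatcher in excess and roughly first-order behaviour, that implies a half-time of five minutes and about 17 minutes to reach 90%. Report it as half-maximal labelling of the accessible channel pool, since the plateau does not tell you what fraction of all cellular TRPC5 carries a label.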